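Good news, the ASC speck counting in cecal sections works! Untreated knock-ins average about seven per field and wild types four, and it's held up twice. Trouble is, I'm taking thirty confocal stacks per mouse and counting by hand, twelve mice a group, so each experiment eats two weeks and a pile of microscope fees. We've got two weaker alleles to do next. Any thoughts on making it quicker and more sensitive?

I'd work on the four specks in your wild types first, because weaker alleles will vanish into that background however fast you count. Stain ASC knockout cecum alongside a secondary-only control. If the specks persist, titrate the antibody and exclude autofluorescent objects using an empty channel.

If they disappear, you're probably seeing real activation by the cecal flora. Screen for Tritrichomonas, and pilot one to two weeks of antibiotics in about four littermates per genotype, with untreated comparisons. Removing three background specks would turn seven versus four into four versus one, which needs far fewer mice. If the knock-ins fall proportionally, try a short, submaximal challenge with your sensor's agonist, though that measures responsiveness rather than resting activity and may raise both genotypes equally.

For speed, subsample your existing counts to see whether eight or ten fields give the same answer, since variation between mice usually dominates. Then automate counting in QuPath or CellProfiler with fixed size and intensity thresholds, validate against your hand counts, and report specks per thousand nuclei or per mucosal area. Scoring epithelium and lamina propria separately may sharpen the difference. Thin sections on a widefield slide scanner could replace most of the confocal time.

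Settle all this on your current allele, and keep it as the positive control. If the weaker ones remain borderline, try an agonist titration in organoids or macrophages, where background should be low, though macrophages can miss a gut phenotype. Before calling an allele inactive, consider comparing the genotypes germ-free alongside normally housed groups, since antibiotics leave some flora. Wild-type gut IL-18 then nearly disappears, while mutation-driven IL-18 can persist. It takes months, and specks may not follow IL-18, so blot for the cleaved form too.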